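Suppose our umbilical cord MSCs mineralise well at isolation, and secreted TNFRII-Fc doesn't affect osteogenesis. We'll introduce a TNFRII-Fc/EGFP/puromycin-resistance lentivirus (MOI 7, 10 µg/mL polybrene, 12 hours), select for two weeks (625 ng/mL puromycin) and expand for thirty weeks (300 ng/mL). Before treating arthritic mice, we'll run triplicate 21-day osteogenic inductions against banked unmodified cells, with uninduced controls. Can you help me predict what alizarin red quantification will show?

Let's set the harmless transgene aside and walk through what else separates our two populations. First come virus and polybrene. An MOI of 7 is moderate, and EGFP is usually tolerated, but polybrene at 10 µg/mL can leave human MSCs proliferating poorly well after washout. Puromycin then removes untransduced cells and stresses weak expressers. Neither should abolish osteogenesis alone, and resistant cells should tolerate the maintenance dose, but both leave fewer founders to do the subsequent dividing.

Then we reach the dullest step, expansion. Thirty weeks means repeated trypsinisation and prolonged growth on plastic, presumably in serum and atmospheric oxygen. At roughly three to five days per doubling, we get about 40 to 70 doublings, unless the cells arrest first. Cord MSCs are comparatively long-lived, but nothing in our vector immortalises them. Over that span we expect substantial senescence and loss of differentiation capacity. Meanwhile, our banked cells have not aged, so we are comparing old cells with young ones as well as modified with unmodified.

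Could the stain hide that loss? Alizarin red binds calcium deposits however they arise, and dying cells in β-glycerophosphate medium can seed them. Uninduced wells lack that phosphate, so they won't exclude this. It could give patchy staining, though it is unlikely to match a healthy mineralising culture.

We should therefore expect clearly less alizarin red in the engineered cells, possibly close to uninduced levels, while the induced banked cells stain strongly. The main cause would be culture age. We can confirm that with unmodified and control-vector cells matched for population doublings, adding cell counts, alkaline phosphatase and senescence staining. For the mice, we should bank cells soon after selection, check their secretion and differentiation, and use those early passages.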